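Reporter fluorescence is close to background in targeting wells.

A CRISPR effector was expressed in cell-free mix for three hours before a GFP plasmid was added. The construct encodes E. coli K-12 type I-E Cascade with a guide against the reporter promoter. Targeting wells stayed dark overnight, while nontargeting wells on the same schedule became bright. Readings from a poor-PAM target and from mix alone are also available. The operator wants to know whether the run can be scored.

Rejecting this run because the effector had a head start would waste usable data. Pre-expression is a concern with type III-A Csm, where it can remove repression and make a functional complex look inactive. That is why Csm screens begin with all plasmids together and with targets early in the transcript. This construct encodes Cascade, which blocks transcription by remaining bound to DNA and represses more strongly when made in advance. Dark targeting wells are the expected outcome, and the bright nontargeting wells show that the mix could still produce GFP.

Keep the schedule and score the plate normally. Take the endpoint readings and calculate (targeting − blank)/(nontargeting − blank), using mix alone for the blank. A value near zero means strong repression.

Do the same for the poor-PAM target, since extra expression time can bring out some repression there too, and report the two values together. Confirm the difference in three independent experiments with Welch's t-test. The conclusion applies to the extract, and activity in cells needs its own test.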